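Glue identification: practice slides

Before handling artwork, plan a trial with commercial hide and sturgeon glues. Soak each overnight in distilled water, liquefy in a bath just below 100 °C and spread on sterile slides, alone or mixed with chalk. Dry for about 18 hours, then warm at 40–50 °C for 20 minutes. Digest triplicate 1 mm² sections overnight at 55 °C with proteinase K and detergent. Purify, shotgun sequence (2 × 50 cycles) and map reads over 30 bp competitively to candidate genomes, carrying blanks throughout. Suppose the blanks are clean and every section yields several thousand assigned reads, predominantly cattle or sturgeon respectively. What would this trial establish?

One concern is that preparation could shorten already degraded DNA beyond use. Near-boiling water promotes depurination and strand breakage, but the glue has already undergone prolonged hot extraction, and brief liquefaction followed by 20 minutes at 40–50 °C should add comparatively little. Chalk buffers against acidity, although it may bind some DNA and lower recovery. To change the conclusion, these losses would have to leave almost no assignable fragments over 30 bp. Several thousand assigned reads from every section, including those with chalk, show that this did not happen.

A second question is whether the comparisons are even-handed. Blanks lack the glue's carrier effect and may under-report trace contamination, and cattle DNA is a familiar reagent contaminant. However, the sturgeon sections also contain glue and pass through the same reagents, so a dominant cattle background would appear there too. Reference quality and DNA survival also differ between cattle and sturgeon, and those biases would not cancel when estimating proportions in a mixture. They are very unlikely to make two such distant animals each dominate the appropriate glue by mistake.

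The trial would therefore establish that this workflow recovers enough DNA from 1 mm² of these freshly prepared glue films, with or without chalk, to identify their predominant animal source as cattle or sturgeon. The heating and filler are compatible with identification under the conditions tested. Naming a particular sturgeon species would depend on having its close relatives among the references, and read counts would not measure the amount of glue. This is a sound proof of feasibility and a reasonable basis for moving to aged or expendable historical material, where recovery after long ageing, pigment exposure and restoration remains to be tested.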